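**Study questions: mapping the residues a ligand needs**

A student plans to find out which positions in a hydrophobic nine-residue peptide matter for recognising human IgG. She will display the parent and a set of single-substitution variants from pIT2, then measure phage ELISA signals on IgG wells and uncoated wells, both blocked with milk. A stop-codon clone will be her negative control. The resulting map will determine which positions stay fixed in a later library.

**1. What should she check before making the variants, and why?**

She should test the parent on milk-only wells. A selective hydrophobic peptide can bind these substantially when displayed through pIT2's 27-residue His/myc linker. Signal in IgG wells may then mix recognition with background, and a substitution that changes stickiness could be mistaken for one that changes recognition. She might fix the wrong positions or abandon a good parent.

Low signal from the stop-codon clone does not exonerate the linker, which that clone does not display. If the control is just as high as the parent, she should first attend to blocking, washing, phage dose and detection.

**2. What should she do if the parent sticks to milk and the control does not?**

She should remove the tagged linker by inverse PCR, leaving exactly three alanines between the unaltered peptide and p3, and sequence the junction. Next she should prepare phage and test dilutions on IgG and milk-only wells beside non-displaying phage. Detection requires an anti-phage antibody, because His and myc are both gone. Once selective binding is confirmed, she should make every variant in this construct and compare them at equal virion numbers, each with its own milk-only wells. She should check display for any variant that loses binding before calling that position essential.

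**3. Is the new spacer certain to work?**

No. It lowers background and retains binding for one aromatic nine-residue peptide in pIT2 with milk and human IgG. For a different peptide it is the first thing to try, and she can test it by titrating both linker versions at matched virion numbers. Persistent background calls for examining the blocker, plastic and peptide. Lost IgG binding calls for checking display and then trying an intermediate tag-free spacer. If background drops and IgG wells stand out better across dilutions, even with both signals lower, she should build her map on three alanines.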